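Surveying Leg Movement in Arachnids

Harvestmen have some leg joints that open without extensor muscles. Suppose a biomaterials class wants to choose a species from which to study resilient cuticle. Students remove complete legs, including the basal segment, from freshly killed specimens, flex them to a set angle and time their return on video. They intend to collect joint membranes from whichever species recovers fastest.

Rank species using single, open joints. A whole leg with a constricted base may retain hemolymph and straighten under pressure created by bending, as millipede legs apparently can. Retest after removing the coxa, then cut midway through both segments flanking the joint. Marked slowing suggests a fluid contribution. Select joints that remain fast but fail once the ventral membrane is cut with the hinge preserved. Evidence for this test is slight and comes from other arthropods, so verify your choice by measuring torque against angle at controlled pressures.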